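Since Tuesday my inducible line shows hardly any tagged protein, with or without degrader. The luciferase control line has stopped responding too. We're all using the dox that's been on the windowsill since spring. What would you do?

I'd replace the dox. It degrades in light and warmth, and two lines failing on one shared stock makes it the obvious suspect.

- Make 1 mg/ml in water from properly stored powder, filter sterilise it, and freeze small, foil-wrapped aliquots at -20°C.
- Treat the luciferase line with no dox, old dox and fresh dox at your usual dose, and read it after 24 hours. Induce your tagged line alongside, without degrader.
- If fresh dox fails too, check what else changed around Tuesday, particularly medium or serum, and thaw early vials in case the transactivator has been silenced.

Once induction is back, refresh the dox every 48 hours and recheck your dose, since fresh stock may induce more strongly than you're used to. Repeat this week's degrader experiments, and warn the others.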